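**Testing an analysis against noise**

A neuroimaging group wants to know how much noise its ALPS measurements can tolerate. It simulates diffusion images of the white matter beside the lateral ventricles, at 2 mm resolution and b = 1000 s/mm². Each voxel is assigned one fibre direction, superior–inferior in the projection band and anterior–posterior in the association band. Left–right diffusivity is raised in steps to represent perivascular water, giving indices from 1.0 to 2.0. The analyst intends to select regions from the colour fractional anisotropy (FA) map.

The decisive detail is that each voxel has one fibre direction. In living white matter, a minority of left–right axons can inflate the index without changing a voxel's colour, which is why regions there are best placed after masking high ratios of the middle to the smallest eigenvalue (λ2/λ3). This simulation contains no such axons, so ordinary placement is correct. Indeed, a mask at 1.8 would discard the voxels with the strongest intended signal.

The analyst first fits tensors to the noise-free images and displays the colour FA map. The projection band should be blue and the association band green. Any other result suggests an error in the gradient table or the axis convention.

Next, she selects a slice on which the bands are distinct and places a 2 × 2 voxel region in each band on both sides. The regions should stay away from band edges and the simulated ventricles. She extracts the mean diffusivities and evaluates, for each side,

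ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).

These values should match the programmed indices. Any mismatch must be resolved before noise is introduced.

She then adds Rician noise to the simulated signals, covering the range of signal-to-noise ratios expected in practice. For each noise level and programmed index, she generates several hundred independent copies, refits the tensors and recalculates the index. The regions remain fixed, so that noise is the only source of variation.

Finally, she reports bias as the mean estimate minus the programmed value, and precision as the standard deviation across copies. The lowest signal-to-noise ratio at which both meet limits chosen in advance answers the group's question. That figure describes tolerance to noise alone, since real scans also bring motion, distortion and more complicated anatomy.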